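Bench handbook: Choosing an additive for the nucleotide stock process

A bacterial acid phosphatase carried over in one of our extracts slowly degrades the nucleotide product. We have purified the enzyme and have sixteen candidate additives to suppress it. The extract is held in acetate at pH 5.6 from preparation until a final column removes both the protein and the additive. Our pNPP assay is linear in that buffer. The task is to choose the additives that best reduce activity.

1. Check where inhibition is needed. An acidic screen can miss compounds that inhibit at pH 8, which matters when hits may be used at other pH values. Here, enzyme and additive meet only at pH 5.6, so that condition is sufficient.
2. Run the usual assay in the process buffer, because it represents actual use.
3. Quench with NaOH, subtract blanks and divide by the vehicle rate, so that additives can be ranked fairly.
4. Advance reproducible inhibitors and drop the rest. Inhibition at pH 8 would not protect this product.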